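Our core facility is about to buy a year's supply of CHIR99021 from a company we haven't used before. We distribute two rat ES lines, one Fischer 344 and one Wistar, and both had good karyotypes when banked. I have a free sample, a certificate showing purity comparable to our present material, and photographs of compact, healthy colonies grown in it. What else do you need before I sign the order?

Karyotype sister cultures grown in the sample and in your present material before any distribution stock touches the new product. Certificates and photographs cannot settle this, because an apparently equivalent CHIR99021 can double the share of aneuploid cells, sometimes more, in only three passages while colonies thrive. It is not known how common such products are.

For each line, divide a banked vial between media identical except for the inhibitor's origin. Passage at least three times, about two days apart. Ask someone unaware of the treatments to read about 55 G-banded metaphases per culture, which will usually detect a 25-point fall.

Subtract the new euploid fraction, b, from the present one, a. The 95% margin is approximately 1.96 × √[a(1 − a)/n_a + b(1 − b)/n_b], with each n counting metaphases. Sign only if b meets your injection standard and the difference plus its margin is a tolerable loss. Read more spreads if it is borderline, and stay with your present company if it fails. Request the lot you tested, and record it with the karyotypes.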